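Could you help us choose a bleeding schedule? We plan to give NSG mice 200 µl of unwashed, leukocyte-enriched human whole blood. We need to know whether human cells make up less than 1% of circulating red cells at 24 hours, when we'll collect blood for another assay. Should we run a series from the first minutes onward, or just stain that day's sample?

A lone endpoint leaves a long gap in which changes can come and go. Vaccinated monkeys that test negative months after challenge, for instance, have probably sometimes had an infection and controlled it. Your mice may well have a hidden episode too. Human cells are partly missing by 5 minutes, apparently sequestered, so red cells normalized to that trough tend to pass 100% over 2–4 hours.

That matters when an answer relies on the baseline or the path taken. Yours is a raw proportion at one moment, which the endpoint measures directly. Just stain the 24-hour sample, and compare it with your 1% limit.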